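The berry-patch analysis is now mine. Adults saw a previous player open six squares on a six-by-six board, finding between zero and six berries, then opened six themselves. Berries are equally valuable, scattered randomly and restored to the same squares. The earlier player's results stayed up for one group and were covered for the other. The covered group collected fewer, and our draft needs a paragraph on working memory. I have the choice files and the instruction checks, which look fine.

Before writing that paragraph, I need to know who is losing the berries. Covering the board can make a few adults reproduce all six choices, duds included, however well they did on the checks. A mean would blend them into an apparently forgetful group.

I'll drop the six-berry demonstrations from the classification, since copying those is sensible, and calculate each person's fraction of exact matches. Half or more will count as habitual, subject to a look at the histogram and some alternative thresholds.

Could luck do that? Someone recalling only three demonstrated berries and guessing three other squares matches with probability 1/C(33,3), or 1 in 5,456. Repeated matches would hardly be accidental.

Next I'll compare the share of habitual copiers between groups. I'll score expected losses as (1−p) times skipped berries plus p times repeated duds, with p the berry probability of an unshown square. Then I'll show the gap with copiers in and out, as a description only, because covering helps determine who copies.

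I still won't know their reasons. They might remember places without outcomes, so I'll propose separate recall probes and a question about their aims.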